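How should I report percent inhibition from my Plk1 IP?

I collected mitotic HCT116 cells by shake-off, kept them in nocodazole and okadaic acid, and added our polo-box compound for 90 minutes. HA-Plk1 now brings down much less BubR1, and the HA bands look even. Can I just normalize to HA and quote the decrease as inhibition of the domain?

That risks overstating it. Even with both additives, BubR1 recovery can fall by a third to over half without competition, probably because inhibited Plk1 stops supporting Cdk1, BubR1's priming kinase.

Probe for PBIP1/CENP-U, which Plk1 primes. Take R = phosphorylated band/HA and quote 100 × (1 − R(compound)/R(vehicle)) as apparent inhibition, provided that band holds steady in your input. Then repeat using compound-resistant Plk1 that still binds phosphopeptide. Anything lost there is indirect or off-target. People's results vary, so see whether PBIP1 really stays on that mutant in your cells.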